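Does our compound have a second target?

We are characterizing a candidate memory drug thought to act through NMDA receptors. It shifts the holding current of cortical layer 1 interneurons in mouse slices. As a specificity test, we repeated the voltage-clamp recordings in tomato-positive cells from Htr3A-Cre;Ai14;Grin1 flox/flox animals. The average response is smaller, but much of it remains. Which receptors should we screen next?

First find out whether the responding cells still have NMDA receptors. Among hippocampal neurogliaform cells, this driver leaves roughly three quarters of labeled cells with some synaptic NMDA current, and about half within the control range. Other drivers can nearly eliminate the current with the same allele. I wouldn't assume those fractions hold in cortex, so measure yours.

After testing and washing out the compound, evoke responses with GABA receptors blocked. Record the AMPA peak at −70 mV, apply NBQX, and record the NMDA peak at +50 mV without changing stimulation. Divide the second by the first, and confirm with AP5 in some cells. Do likewise in controls of the same age and lineage, whose lowest ratio sets your cutoff.

Now plot drug response against ratio. Cells with no measurable NMDA current are your real specificity test, and those above the cutoff are positive controls in the same tissue. If only cells with remaining current respond, you have no evidence of a second target. If nulls respond too, exclude indirect effects through neighboring neurons before screening.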